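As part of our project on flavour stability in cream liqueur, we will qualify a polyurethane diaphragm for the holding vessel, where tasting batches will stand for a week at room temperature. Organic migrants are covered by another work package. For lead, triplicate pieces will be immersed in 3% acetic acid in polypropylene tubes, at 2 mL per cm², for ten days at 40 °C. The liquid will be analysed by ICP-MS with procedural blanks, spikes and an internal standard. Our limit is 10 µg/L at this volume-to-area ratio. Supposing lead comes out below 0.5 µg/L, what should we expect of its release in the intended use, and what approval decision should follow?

A result below 0.5 µg/L would be at least twentyfold under the limit, after a longer and warmer exposure than the real one. Blanks, spikes and an internal standard make an analytical false negative unlikely, and dilute acid keeps dissolved lead off the tube walls. I would believe the number. What I need to decide is whether acetic acid extracts lead from this material at least as well as cream liqueur does.

For inorganic lead at an accessible surface, it should. Polyurethane, however, can be cured with lead carboxylates such as the octoate or naphthenate, which are oil-soluble and remain in the polymer. I do not know whether this diaphragm contains one. Aqueous acid would strip the surface but may penetrate and swell a hydrophobic grade very little. Cream liqueur brings ethanol, which swells polyurethane and speeds diffusion, together with fat that can accept lead soaps and proteins that bind lead. It could therefore draw on a reservoir the acid barely reaches, and extra time and warmth do not reliably compensate for that.

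Would the margin cover it? The limit corresponds to 20 ng per cm². If, for illustration, the diaphragm were 1 mm thick and contained 100 mg/kg of lead, it would hold about 10 µg per cm². Releasing only 0.2% would reach the limit, equivalent to emptying a layer about 2 µm deep. I cannot exclude that from a clean acid result. Nor can I rely on the organic migrants package, which would not ordinarily measure lead.

The diaphragm may well be lead-free, but this test could pass it whether it is or not, leaving a real risk of exceeding the limit in use. I would withhold approval on the acid result alone and expose triplicate pieces to the actual liqueur for a week at room temperature at 2 mL per cm². I would digest the whole emulsion for ICP-MS, with unexposed liqueur as the blank, and approve if the added lead is clearly below 10 µg/L.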